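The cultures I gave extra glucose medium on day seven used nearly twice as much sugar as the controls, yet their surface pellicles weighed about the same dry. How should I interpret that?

Most likely, glucose wasn't limiting and the extra was oxidised to gluconic acid, which consumes sugar and can lower pH enough to stall cellulose synthesis. Compare final pH: a value below about 3.5 and lower than the controls supports this, and a gluconate assay would confirm it.

Alternatively, oxygen supply through the same surface area capped both yields, or feeding sank the first pellicle and you collected only its replacement. Wash, dry and weigh any submerged material too, and check that your sugar calculation allows for the added volume.

Next time, try smaller feeds buffered near pH 5 to 6, with a parallel set fed glycerol, which largely avoids gluconic acid. Even small feeds can submerge a pellicle, so if you find sunken sheets, anchor the next in mesh with roughly 1 mm openings, fixed at the starting liquid surface. If pH holds and yield still doesn't rise, use wider vessels.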